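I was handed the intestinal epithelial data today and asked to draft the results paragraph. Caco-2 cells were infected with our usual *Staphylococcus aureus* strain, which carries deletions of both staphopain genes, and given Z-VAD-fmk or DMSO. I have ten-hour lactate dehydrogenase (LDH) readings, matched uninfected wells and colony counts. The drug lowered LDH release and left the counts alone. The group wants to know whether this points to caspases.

Reading protection as caspase involvement is standard, but it can mislead because Z-VAD-fmk also inhibits staphopain A, which promotes apoptosis-like death without changing early bacterial counts. That requires bacteria that make the enzyme. Ours lack the gene, so the drug cannot be protecting that way.

I'll proceed normally, subtracting the uninfected values and calculating 1 − (drug LDH / DMSO LDH). My paragraph will say that the protection supports caspase involvement, with the customary caveat about host cathepsins and calpains.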